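A scrap of filter paper can make a good enzyme look bad. Offered paper as its substrate, an enzyme that cuts and rejoins sugar chains works slowly, probably because it becomes stranded on the fibres. The customary 0.1% of blocking albumin is too little to prevent the shortfall.

I also read about beads used to tug on single proteins. Despite blocking, some bind a filament just once, probably through casually adsorbed protein that comes off under load, and so inflate the tally of active beads. In each case, a solid seems to take up molecules in spite of routine precautions.

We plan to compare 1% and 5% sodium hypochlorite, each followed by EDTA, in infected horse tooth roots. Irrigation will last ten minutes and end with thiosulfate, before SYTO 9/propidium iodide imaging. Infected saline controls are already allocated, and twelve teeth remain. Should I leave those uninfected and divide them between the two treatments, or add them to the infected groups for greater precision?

This design also brings a dissolved reagent into contact with abundant surface, where unintended binding can distort the answer. The dye corresponds to the proteins, and dentin to the paper or beads. Stranded enzyme loses its effect, whereas stranded dye could still shine. Moreover, my treatments alter the solid, perhaps unequally, so the stronger solution might win just by causing more erosion. Replication would not remove that bias, and one common blank would not measure it.

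Hypochlorite, especially with EDTA, can make root dentin stain red without bacteria, fading inward from the canal wall like a zone of killing. Damaged matrix probably retains dye, and thiosulfate cannot restore it. The evidence is sparse, so in horse teeth I must check.

I will leave the twelve uninfected, six per treatment, and prepare every root without hypochlorite. Imaging at matching depths, levels and settings will estimate each treatment's background. If I cannot separate bacteria within tubules from red walls and matrix, I will compare the concentrations by culture.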